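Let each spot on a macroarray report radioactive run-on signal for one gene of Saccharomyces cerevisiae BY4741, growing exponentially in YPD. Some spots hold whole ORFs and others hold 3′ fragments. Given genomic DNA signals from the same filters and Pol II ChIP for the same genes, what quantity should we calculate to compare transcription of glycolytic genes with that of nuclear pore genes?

Subtract the gap between the assays' length curves, for the following reason. Run-on label comes from elongating polymerases, while ChIP counts bound ones. Express each as z-scores of log2 signal, normalizing run-on to genomic DNA first. Within each probe design, lowess against ORF length (20% span) gives curves R(L) and C(L), respectively.

A gene's run-on score is z = R(L) + e, where e is its own deviation. Despite DNA normalization, R falls more steeply than C. Keeping e while adopting ChIP's trend gives:

z′ = C(L) + e = z − [R(L) − C(L)].

Compare the glycolytic and pore genes using z′.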